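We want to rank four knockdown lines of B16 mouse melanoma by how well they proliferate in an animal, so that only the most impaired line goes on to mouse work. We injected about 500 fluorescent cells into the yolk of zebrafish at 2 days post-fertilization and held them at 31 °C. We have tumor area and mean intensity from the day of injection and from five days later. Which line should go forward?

The second image falls at 7 days post-fertilization, after the age of 5 to 6 days when yolk B16 grafts can collapse, probably through host rejection.

Consider how that measurement arises. Each cell contributes light, so burden B = area × mean intensity, summed over all deposits, should track cell number. Verify this with known inocula. Division adds cells while death removes them, and if the graft peaks,

B(final)/B(0) = [B(peak)/B(0)] × [B(final)/B(peak)].

The first factor is net growth and the second is persistence. Doubling and then halving gives the same product as never growing, so your two images cannot rank proliferation.

Recovering the factors requires daily images. Both also depend on location, since cells that thrive elsewhere may stall or dwindle in yolk. Laboratories disagree on this, so establish your own curves by piloting yolk against the perivitelline space at 31 °C.

If a peak appears, fix that day for the main experiment, rank by net growth, and list persistence separately. If none appears, rank by B(final)/B(0) at a site where control cells expand.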